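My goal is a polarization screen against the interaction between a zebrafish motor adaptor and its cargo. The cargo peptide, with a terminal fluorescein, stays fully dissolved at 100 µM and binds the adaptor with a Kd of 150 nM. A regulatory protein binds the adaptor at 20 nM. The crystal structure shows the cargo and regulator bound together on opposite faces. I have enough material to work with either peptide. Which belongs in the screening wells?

Use your fluorescein-labeled cargo peptide. A substitute tracer is worthwhile when the peptide of interest binds weakly or loses solubility on labeling, and another partner competes for its site. Your cargo peptide is soluble and tight, while the regulator binds elsewhere and would not reliably report on the cargo pocket. Start with 20 nM tracer and 160 nM adaptor, which binds about half of it. Recheck binding in plates with DMSO, confirm displacement by unlabeled cargo peptide up to about 3 µM, and then screen.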